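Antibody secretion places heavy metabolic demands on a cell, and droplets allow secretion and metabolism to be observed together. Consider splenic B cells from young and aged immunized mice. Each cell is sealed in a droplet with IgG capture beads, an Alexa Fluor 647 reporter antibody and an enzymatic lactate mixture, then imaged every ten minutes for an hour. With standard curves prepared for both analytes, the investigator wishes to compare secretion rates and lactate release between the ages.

A sealed droplet need not conserve its fluorescence. In lactate mixture, a variable subset of B cells, sometimes over half, degrades the reporter signal. Oxidation is the likely cause, although a proposed role for NADPH oxidase still needs confirmation with inhibitors or knockouts. Cell-free standards miss the effect, and bead-to-droplet ratios can disguise it.

The assay must therefore be qualified on live cells from both ages, with and without mixture, including the most activated condition. Whole-droplet intensity, I, is scored before secretion:

Loss (%) = 100 × (starting I − minimum later I) / starting I.

Droplets are flagged above the median plus three standard deviations of occupied controls lacking mixture. Image review excludes tracking faults, empty neighbors reveal photobleaching, and cell-free mixture with lactate tests the reaction itself. About 10 mM N-acetylcysteine, applied for 30 minutes beforehand and within droplets, should suppress fading, but serves only as a diagnostic.

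Flagged cells have unmeasurable IgG, and their proportion is reported for each group. Removing them shifts the sample toward lower lactate release. Secretion among the remainder is consequently checked against the mixture-free run, which provides the population IgG result whenever fading is widespread.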